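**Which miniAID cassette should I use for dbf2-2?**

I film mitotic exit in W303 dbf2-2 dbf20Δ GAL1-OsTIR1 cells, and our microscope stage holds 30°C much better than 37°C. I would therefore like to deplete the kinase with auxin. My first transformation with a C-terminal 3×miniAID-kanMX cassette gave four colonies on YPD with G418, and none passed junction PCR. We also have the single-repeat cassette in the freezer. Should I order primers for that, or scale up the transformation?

**Best answer:** Put CDC14-TAB6-1 into the strain before you tag anything. In your background, both one and three C-terminal miniAID repeats make dbf2-2 dbf20Δ cells inviable without auxin or galactose. The tag pushes an already weakened kinase below what cells need, so neither the shorter cassette nor more DNA will help. Your colonies are probably mistargeted.

Dbf2 promotes Cdc14 release from the nucleolus. The dominant TAB6-1 allele loosens that anchoring enough for tagged cells to grow, while induced degradation of the three-repeat version still stops proliferation.

1. Cross in or integrate CDC14-TAB6-1, and confirm it by sequencing.
2. Add 3×miniAID-kanMX, selecting at 25°C, and check that the temperature-sensitive mutations remain.
3. Spot clones and their parent at 30°C on YPD and on 2% raffinose, 1% galactose medium with and without 0.1–0.25 mM indoleacetic acid. Tagged clones should fail only on galactose plus auxin.
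4. Time depletion by western blot before filming.

Carry the bypass in every control. Depleted cells can still split their septin rings and rebud, so do not assume a uniform arrest.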